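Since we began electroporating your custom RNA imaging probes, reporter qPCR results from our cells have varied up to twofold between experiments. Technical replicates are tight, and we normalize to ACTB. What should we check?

Check ACTB first. Electroporation can change cell attachment, growth and actin expression, so your reference may be moving. Tight technical replicates only show that the qPCR pipetting is consistent. Plot raw Cq values for both genes across experiments at equal RNA input, since one cycle explains your twofold. If ACTB moves while the reporter holds, test references such as TBP, RPLP0 and PPIA, and use the geometric mean of the stable ones.

If the reporter moves, suspect variable electroporation stress and recovery, particularly with a CMV promoter. Standardize confluence, cell number, probe dose and harvest time, record viability, and wash away dead cells before lysis.

If your probes are 2′-O-methyl beacons against 3′ UTR repeats, doses above roughly 1 µM can raise reporter mRNA by the next day in some lines, possibly by stabilizing it. Uneven loading could then vary your results. Titrate against pulse-only cells and use the lowest dose that gives full detection without changing expression, starting around 0.4 to 0.8 µM.

The probes could also carry through extraction and block reverse transcription at their binding sites. Spike some into control lysate, extract it alongside an unspiked aliquot, and compare. If the reporter Cq rises, use random priming and an amplicon well away from those sites. Include DNase treatment and no-RT controls, because reporter DNA can amplify too.

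To separate these, split one culture into untreated, pulse-only, irrelevant-probe and targeting-probe groups, in triplicate. A shift with the pulse alone implicates electroporation, one with both probes suggests oligo load, and one confined to the targeting probe suggests assay interference or a real change in RNA abundance. Single-molecule FISH outside the probe sites distinguishes those last two.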